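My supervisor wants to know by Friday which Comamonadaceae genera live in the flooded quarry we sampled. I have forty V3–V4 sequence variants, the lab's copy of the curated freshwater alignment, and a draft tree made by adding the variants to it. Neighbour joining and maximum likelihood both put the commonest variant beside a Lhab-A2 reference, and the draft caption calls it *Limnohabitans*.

Two algorithms agreeing is less comforting than it looks, because both read the same columns. With genera this similar, a slightly misaligned reference could fool them equally. Nor can I lean on the name, as Lhab-A2 apparently includes *Polaromonas* relatives as well as real *Limnohabitans*.

So my time goes into the reference set. I want the full spread of each candidate tribe, plus nearly complete genes from cultured representatives of all surrounding genera. Leaving out *Polaromonas* would hide the very alternative I need to test. Everything gets degapped and aligned afresh in one MAFFT run with the forty variants.

Next I need likelihood and Bayesian trees, once with long references and once with V3–V4 alone, and equivalents from the old alignment for comparison. Does Lhab-A2 come apart? Does our variant stay with the same part, well supported, at either length in the new alignment? If so, and no probe site we cover contradicts it, the caption can follow that placement. If it wanders, Friday's answer is "Comamonadaceae, database label Lhab-A2". The other variants get the same test.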